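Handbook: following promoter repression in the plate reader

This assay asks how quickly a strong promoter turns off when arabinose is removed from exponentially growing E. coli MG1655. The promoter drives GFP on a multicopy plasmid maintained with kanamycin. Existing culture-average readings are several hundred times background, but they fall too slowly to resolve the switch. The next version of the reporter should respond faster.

Fluorescence reflects GFP made earlier, minus what dilution and proteolysis have removed, so a degradation tag makes repression visible sooner. Tagging can erase the signal when a single chromosomal copy supplies little protein, and mild ASV is then the first choice, especially for mNeonGreen. Here a multicopy plasmid supplies abundant GFP, so the standard AAV tag is appropriate.

1. Add AAV to GFP. It balances speed and brightness, and MG1655 has the ClpXP it requires.
2. Include untagged and nonfluorescent controls to establish the usable range. Expect a moderate loss of brightness, which this reporter can easily afford.
3. Treat exponential cultures with chloramphenicol and spectinomycin, checking that the plasmid confers resistance to neither. Record every ten minutes for three hours, because published decay rates vary and need local confirmation.
4. Correct for background and optical density, then take the halving time of the tagged-to-untagged ratio. This isolates the tag's contribution.
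5. Confirm the response to a known shutoff, then run the arabinose removal as planned.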